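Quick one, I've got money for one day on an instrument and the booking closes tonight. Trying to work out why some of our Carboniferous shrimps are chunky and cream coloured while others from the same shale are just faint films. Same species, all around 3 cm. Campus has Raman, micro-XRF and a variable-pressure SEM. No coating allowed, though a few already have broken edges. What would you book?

Book the variable-pressure SEM, provided it has EDS. My bet is that the chunky cream shrimps are carcasses with phosphatised muscle, while the films are moults or carcasses that decayed before mineralising. Only the SEM shows both muscle texture and chemistry, and it needs no coating.

Take three or four of each kind, favouring broken edges across the abdomen. Start with backscattered imaging at 15 kV, about 30 to 50 Pa and 10 mm working distance, raising the pressure if they charge. Look for fibrous calcium phosphate inside the chunky ones and only cuticle or carbon in the films. Well-layered cuticle won't rule out a moult, as thin shells can keep their layering when shed. Collect shale spectra too, since the gas scatters the beam and adds matrix signal.

Micro-XRF is the better choice if there's no EDS, the slabs won't fit, or the shale is damp or liable to crack under vacuum. It maps whole animals, though phosphorus is weak in air, so ask about helium. Raman comes last because shale often fluoresces badly.

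Before the day, photograph everything and mark your targets. Note any displaced or missing carapaces on otherwise articulated films, as that, together with absent muscle, points to moults better than chemistry will.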